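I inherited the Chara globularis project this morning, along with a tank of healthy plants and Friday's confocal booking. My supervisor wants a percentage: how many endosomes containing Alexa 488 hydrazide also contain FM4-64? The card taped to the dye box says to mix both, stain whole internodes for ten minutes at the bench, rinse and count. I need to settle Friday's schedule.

Mixing the dyes doesn't guarantee that they arrive together. If the wall detains one, early vesicles will be single-coloured and my percentage will be misleadingly low. I need uptake paused while both soak through.

I'll schedule ten minutes of chilling, then 45 minutes on ice with both 2 mM Alexa and 10 µM FM4-64, a ten-minute ice-cold wash and a 40-minute warm chase. Since the wall explanation is tentative, I'll also follow the card, matching the chase. Any mismatch that vanishes with ice gets recorded as probably due to staining or detection.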